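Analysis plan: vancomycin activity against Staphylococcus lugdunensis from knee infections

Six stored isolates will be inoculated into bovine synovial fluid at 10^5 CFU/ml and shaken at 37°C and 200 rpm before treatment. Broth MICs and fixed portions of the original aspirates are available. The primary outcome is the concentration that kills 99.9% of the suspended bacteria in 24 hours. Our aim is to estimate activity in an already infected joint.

Dosing time will be set by aggregate size, since an arbitrary preincubation selects a size unknowingly and size may affect killing. We will inspect whole aspirates for clumps, measure aggregates by confocal microscopy, and image pilot cultures to find when each isolate matches them.

S. aureus reaches 5–30 µm in roughly 6 hours and clumps visibly by roughly 9. Findings vary between laboratories, and limited evidence suggests S. lugdunensis stays smaller, so our pilots will decide the schedule. Where both form, microscopic aggregates and visible clumps will be analysed separately against their own counts at dosing.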